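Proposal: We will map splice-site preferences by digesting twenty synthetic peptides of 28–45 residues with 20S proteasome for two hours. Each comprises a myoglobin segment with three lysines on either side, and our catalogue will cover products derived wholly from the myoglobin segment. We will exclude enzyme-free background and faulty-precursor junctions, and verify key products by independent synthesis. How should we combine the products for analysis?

Review: Digested impurities posing as splices are the obvious concern, but the precursor screen and resynthesis address them. Combining material of unequal size also gives me pause, because a score may track an incidental trait, as when slow growth makes yeast mutants seem to divide prematurely on a volume-based measure.

In digests, that trait is possession of an original substrate end. Such products are about half spliced, versus roughly 13% of internal ones, so short substrates exaggerate splicing and arbitrary ends distort preferences. Here, however, every original end is an added lysine, so every catalogued product is internal, which is the right class for inferring preferences. Pool the catalogue and tabulate junction residues in the ordinary way.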